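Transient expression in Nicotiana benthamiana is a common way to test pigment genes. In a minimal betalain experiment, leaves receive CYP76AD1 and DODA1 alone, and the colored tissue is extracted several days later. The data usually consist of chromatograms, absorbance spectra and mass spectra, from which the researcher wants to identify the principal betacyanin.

Run both gomphrenin I and betanin standards under conditions that separate them, and assign the product by retention time, expecting gomphrenin I.

This advice follows from the pigment's origin. The introduced enzymes lead only to betanidin, so the host chooses where glucose goes. It apparently favors position 6, giving gomphrenin I, over position 5, giving betanin. Either choice yields m/z 551 and absorbance near 538 nm, which leaves chromatography to distinguish them. Because this preference is only lightly documented, confirm your match by adding each standard separately to the extract.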